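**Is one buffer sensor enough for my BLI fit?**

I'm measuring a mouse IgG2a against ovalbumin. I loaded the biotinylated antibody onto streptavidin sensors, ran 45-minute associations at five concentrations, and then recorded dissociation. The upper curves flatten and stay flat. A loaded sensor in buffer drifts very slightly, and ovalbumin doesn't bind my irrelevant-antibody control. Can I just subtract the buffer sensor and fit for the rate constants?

Yes, go ahead. With associations that long, the thing to check is what holds the antibody on the tip. On protein A or Fc receptors, some antibodies come off more quickly once antigen is bound. A buffer sensor then understates the loss, and a flat stretch can hide ongoing binding balanced by shedding. That arrangement would warrant an extended dip at high concentration or a comparison with covalent attachment.

Yours is anchored through biotin and streptavidin. That link is effectively permanent over your run and does not depend on anything gripping the Fc, so this concern doesn't apply.

Align the traces to the baseline just before association and subtract the loaded buffer sensor from each. Fit all five concentrations together to a 1:1 model with shared kon and koff, then take koff/kon as KD. As always, look for systematic patterns in the residuals and make sure the dissociation shows enough decay to define koff. Your irrelevant-antibody control already covers nonspecific binding, so you can work with the data you have.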